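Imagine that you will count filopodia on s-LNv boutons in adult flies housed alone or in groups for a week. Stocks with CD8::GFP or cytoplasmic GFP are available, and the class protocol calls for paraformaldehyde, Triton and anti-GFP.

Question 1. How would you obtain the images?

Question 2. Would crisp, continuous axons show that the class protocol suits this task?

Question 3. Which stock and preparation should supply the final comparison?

Answer 1. Image the brains unfixed, in saline, immediately after dissection, using native fluorescence and equal delays for both housing groups.

Answer 2. No. Many filopodia can disappear after fixation and detergent staining while the axons look fine. My bet is on the processing, though I couldn't tell you which step. Leaving out detergent would be a first try, checked against live images of the same terminals.

Answer 3. Cytoplasmic GFP can miss filopodia even in live neurons, so compare the housing groups using fresh CD8::GFP brains.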